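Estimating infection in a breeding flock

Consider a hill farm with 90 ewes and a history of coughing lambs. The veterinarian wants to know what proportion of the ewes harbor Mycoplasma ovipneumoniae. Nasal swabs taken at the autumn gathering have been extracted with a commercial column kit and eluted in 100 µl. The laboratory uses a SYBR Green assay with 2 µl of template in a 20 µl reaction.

Most people would begin with undiluted eluate, reasoning that more template means better detection. With sheep nasal swabs, this can conceal most of the positives that the assay could find. Inhibition can survive the column, and a 1:10 dilution may detect several times as many animals. Dilution wins whenever it removes more than the 3.3 cycles of delay that it adds.

The sampling site matters just as much, because most carriers may escape nasal testing even after dilution. For a prevalence estimate, resample from the nasopharynx, where target is more plentiful and both background DNA and inhibition are lower. Advance a long swab ventromedially through one nostril, gauging depth from the distance to the inner corner of the eye.

Measure the DNA in each eluate. At 100 ng/µl, this reaction receives 200 ng, which is an informal warning level. Background DNA is a suspected cause of inhibition, but not a proven one.

Amplify all eluates both undiluted and at 1:10, and score a ewe positive if either reaction gives a product with the expected melt peak. Then calculate:

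ΔCq = Cq(1:10) − Cq(undiluted)

An uninhibited extract gives the magnitude of the standard curve's slope, approximately 3.3. A markedly smaller or negative value signals inhibition. Completely suppressed extracts yield no ΔCq, so choose the routine dilution by comparing how many ewes are detected only with dilution and only without it.

Quantify inhibited extracts by multiplying the diluted result by ten, and test for residual inhibition with another dilution or a spiked control. Verify some positives and negatives by nested rpoB or conventional 16S PCR, always with sequencing, because related mycoplasmas also give 16S bands. Report any nasal figure as detectable shedding.

This guidance rests on limited evidence and may not transfer between kits or assays. Where ΔCq is about 3.3 and no samples are rescued, undiluted template is the better choice.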